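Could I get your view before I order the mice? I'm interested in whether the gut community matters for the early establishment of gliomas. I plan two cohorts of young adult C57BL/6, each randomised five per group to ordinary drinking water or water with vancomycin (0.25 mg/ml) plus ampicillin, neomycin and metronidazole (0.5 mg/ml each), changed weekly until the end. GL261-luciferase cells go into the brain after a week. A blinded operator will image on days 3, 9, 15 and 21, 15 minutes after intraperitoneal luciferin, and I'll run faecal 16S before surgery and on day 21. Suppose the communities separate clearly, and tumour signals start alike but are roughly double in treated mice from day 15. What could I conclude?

If I imagine this conclusion turning out wrong despite clean 16S results and blinded imaging, I first suspect that the drugs did something besides changing bacteria. Oral vancomycin and neomycin are barely absorbed, but ampicillin is partly absorbed and metronidazole reaches the brain. Assuming roughly 4 ml drunk daily, I get about 80 to 100 mg/kg of each of those two, so exposure is real. Still, they would have to double tumour burden, and neither is an established glioma growth promoter. Direct toxicity would more naturally slow the cells, whereas depleting gut bacteria has well-established effects on microglia and systemic immunity, to which GL261 is sensitive. I think direct action is the less likely explanation, although this design cannot exclude it.

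Next I wonder about drinking, because metronidazole tastes bitter. Sustained dehydration and weight loss could alter immunity, and 16S would never show it. This is half the usual cocktail strength, which helps, and a problem large enough to matter should be visible if I track weight and water intake from the first day.

Finally, could I be seeing more light without more tumour? An enlarged caecum or altered clearance might change luciferin delivery. But those changes should be present by day 3, after ten days of treatment, so matching early signals argue against a twofold delivery artefact. Endpoint histology would confirm the size difference.

If both cohorts agree and the mice stay well, I would conclude that the antibiotic regimen increases early glioma growth, most likely through its effect on the gut community. Because the signals diverge only from day 15, I would describe an effect on outgrowth, with no evidence of better initial engraftment. I would order the mice, house each group in more than one cage, and reserve a firm causal claim for a follow-up using only non-absorbed antibiotics or microbiota restoration.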